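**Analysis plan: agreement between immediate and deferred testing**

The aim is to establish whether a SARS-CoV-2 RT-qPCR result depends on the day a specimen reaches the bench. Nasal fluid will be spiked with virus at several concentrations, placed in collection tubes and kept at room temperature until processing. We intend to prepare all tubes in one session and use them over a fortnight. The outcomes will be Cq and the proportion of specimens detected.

**Tube preparation.** Each tube will be prefilled with 1 mL of water containing 0.4 mg/mL proteinase K. Even at 0.2 mg/mL, the enzyme stays active in plain water for at least 19 days at room temperature, which covers our schedule. Adding it on receipt would require opening unheated specimens, whereas prefilling allows digestion and heating with the cap on.

**Holding.** Each specimen will be divided between two tubes, which will then be closed. One will be processed immediately and the other after three days at room temperature. SARS-CoV-2 RNA in spiked nasal fluid is stable in proteinase K water for that long. Preservation with aged enzyme is untested, so we will record each tube's age when the specimen goes in.

**Heating.** Under appropriate containment, closed tubes will be held at 37°C for 30 minutes and then at 75°C for 30 minutes. This abolishes detectable infectivity of cultured SARS-CoV-2, with or without the enzyme. Inactivation in nasal fluid is unvalidated, so tubes will be handled as infectious until it is confirmed locally.

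**Measurement.** We will extract 140 μL with the QIAamp Viral RNA kit, elute in 40 μL and use the same eluate volume in every reaction. Both arms will be extracted because purified, concentrated RNA is more sensitive than direct addition, and the three-day stability applies to extracted samples.

**Analysis.** For each pair, we will subtract the immediate Cq from the deferred Cq. We will report the mean difference with its confidence interval and plot the differences against tube age. Specimens that fail to amplify will be counted separately for each arm and concentration.

**Decision.** We expect differences close to zero, and will shorten the permitted hold if Cq rises consistently with storage. With the expected agreement, we will adopt prefilled tubes and a processing deadline of 72 hours.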